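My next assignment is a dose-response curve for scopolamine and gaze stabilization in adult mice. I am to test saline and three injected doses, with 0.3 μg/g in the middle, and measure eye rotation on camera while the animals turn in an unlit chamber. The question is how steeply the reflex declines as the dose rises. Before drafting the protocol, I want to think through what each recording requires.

A video tracker gets eye position from the pupil, so my data are only usable while that pupil stays small enough to follow. Darkness widens it, and so does scopolamine. I would ordinarily trust pilocarpine drops, but they seem to fail after systemic scopolamine, even if nothing firmer than anecdote says so.

Pilocarpine plus brimonidine 0.2%/timolol 0.5% works with saline and at 0.3 μg/g. I can't assume that it works at my other doses, so each needs a pilot. I'll start with ordinary pilocarpine and the least brimonidine/timolol that coats the eye, logging diameter and frame loss to the session's end. The same mice will get scopolamine with pilocarpine alone another day. I'll follow alertness and temperature too, since drops can be absorbed.

I mustn't scale the drops to the dose, because my curve would then mix two treatments. Their own effect on gain is undetermined, so I'll compare both regimens in saline mice on different days, in balanced order.

Any fall in control gain, alertness or temperature means adjusting and piloting again. Unless pilocarpine suffices at every dose, I'll use one piloted combination schedule in all four groups.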